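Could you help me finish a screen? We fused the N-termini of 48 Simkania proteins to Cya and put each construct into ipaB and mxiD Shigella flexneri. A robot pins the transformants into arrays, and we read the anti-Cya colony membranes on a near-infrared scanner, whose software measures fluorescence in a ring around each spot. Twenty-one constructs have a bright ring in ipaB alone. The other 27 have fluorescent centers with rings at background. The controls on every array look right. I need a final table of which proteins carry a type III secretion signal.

Most people would first set a ring threshold from the negative controls and call everything below it nonsecreted. But the scanner is still measuring a colony halo, and an expressed, secreted fusion can fail to make one. Accept your 21 positives and test all 27 others in liquid, however dark their rings.

1. Grow each construct in both strains to exponential phase, alongside known secreted and nonsecreted fusions.
2. Separate cells from medium, concentrate the supernatant about 25-fold relative to the pellet, and immunoblot both fractions for Cya.
3. Reprobe for every construct. The cytosolic cAMP receptor protein must stay in the pellet to exclude lysis. IpaD must reach the ipaB supernatant to show that the transformant secretes.
4. From unsaturated scans, calculate the secreted fraction as (S/c)/(S/c + P). S and P are the supernatant and pellet intensities, and c is the culture volume represented in the supernatant lane divided by that in the pellet lane. Take particular care here, because a sensitive scanner can detect a meaningless trace of an abundant fusion in concentrated medium. There is no validated cutoff, so compare with your reference fusions.
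5. Enter "signal" for a clear share released by ipaB only. Enter "no signal" for an expressed fusion that is absent from the supernatant, or barely present despite very high expression. Failed expression, a failed control or release by mxiD means "unresolved". Name the supporting assay in each row.
6. For the remaining negatives, check start codons and orthologs in case you fused the wrong segment. Even the right segment may be presented poorly.

Include fusions from cytosolic Simkania proteins to check for false positives, and do not let prediction software excuse any construct from retesting. Your table will describe signals that Shigella recognizes. Delivery into a host by Simkania needs its own evidence.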